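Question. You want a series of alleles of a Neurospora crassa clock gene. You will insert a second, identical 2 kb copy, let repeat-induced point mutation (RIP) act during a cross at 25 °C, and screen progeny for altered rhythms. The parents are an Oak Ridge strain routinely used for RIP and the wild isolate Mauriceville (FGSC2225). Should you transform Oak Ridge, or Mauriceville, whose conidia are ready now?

Model answer. The usual concern is that a repeat may be too short or divergent to be recognised, but 2 kb of identical sequence is ample. More important is that choosing by convenience trusts a familiar stock to perform a function for which it was never selected.

Stocks are kept for one useful property, and whatever else they have lost travels with them unnoticed. The resulting failures are then blamed on the experiment. Laboratory E. coli, for example, seems a clean host for attaching foreign sugars to proteins, yet leftover genes for its own surface sugar can leave most of the protein unmodified.

Mauriceville owes its popularity to polymorphisms that are useful in mapping, and these say nothing about RIP. If it cannot mutate the duplication, the progeny will keep normal rhythms, and we might decide that the gene tolerates mutation unusually well.

Mauriceville is in fact largely RIP-deficient, probably because its rid gene is mutant. Its genome gains about 5 mutations per sexual cycle, against about 135 in proficient strains. RIP acts before the parental nuclei fuse, and a proficient partner does not rescue it, so a duplication placed there would probably stay nearly intact. Transform Oak Ridge. Establish competence for each parent separately, by checking rid and running a pilot cross wherever activity is unproven.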